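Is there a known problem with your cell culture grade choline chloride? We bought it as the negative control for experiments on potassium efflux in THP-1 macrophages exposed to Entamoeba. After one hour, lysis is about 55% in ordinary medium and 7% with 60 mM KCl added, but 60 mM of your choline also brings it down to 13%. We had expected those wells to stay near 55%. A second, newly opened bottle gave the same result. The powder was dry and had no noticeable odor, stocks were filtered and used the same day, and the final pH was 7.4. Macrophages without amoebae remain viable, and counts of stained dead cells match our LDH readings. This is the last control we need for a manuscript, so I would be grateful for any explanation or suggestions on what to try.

The likeliest explanation is the dose. Choline chloride and NaCl are not inert here, and at 60 mM either can block much of the amoebic killing and hide potassium selectivity. I can't check lot records, but two dry, odorless bottles giving the same result make a product fault unlikely, and your stained cell counts indicate that the protection is real.

The mechanism is unsettled. Adding 60 mM salt adds roughly 110 to 120 mOsm/kg, which can shrink both cell types and impair amoebic movement. Choline may also block some potassium channels and activate cholinergic receptors on macrophages.

I would titrate KCl, choline chloride and NaCl in twofold steps from about 2 to 60 mM added, with and without amoebae. Include potassium sulfate at half the molarity to match potassium without chloride. Subtract salt-matched spontaneous release, set killing in ordinary medium to 100% and fit IC50s with confidence intervals.

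If both potassium salts have similar IC50s, reliably below those of the controls, you have the evidence for selectivity your manuscript needs. The gap from choline may be small in macrophages, so run independent repeats and report all the curves.

If the curves overlap, try these, measuring their osmolalities:

- Compare 60 mM added NaCl with 120 mM sorbitol. Protection by both points to osmolality, while protection by NaCl alone suggests a salt effect. If neither protects, suspect choline itself.
- Prepare isotonic solutions in which 60 mM NaCl is replaced by KCl, choline chloride or N-methyl-D-glucamine (NMDG) chloride. A suitable base is 140 mM NaCl, 5 mM KCl, 2 mM CaCl2, 1 mM MgCl2, 5 mM glucose and 10 mM HEPES at pH 7.4, with your usual supplements. Include the base alone to confirm normal killing, and neutralize NMDG with HCl. Protection by KCl but not NMDG supports selectivity. If KCl protection disappears, the original result cannot by itself support a role for potassium efflux.

Check amoebic motility, viability and adherence in each solution as well, since the salts reach both cells. To establish a host mechanism, measure macrophage potassium loss before lysis and knock down your candidate channel in the THP-1 cells. Your bottles may share a lot, so if choline is the only control that protects, try another lot and send us both lot numbers.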